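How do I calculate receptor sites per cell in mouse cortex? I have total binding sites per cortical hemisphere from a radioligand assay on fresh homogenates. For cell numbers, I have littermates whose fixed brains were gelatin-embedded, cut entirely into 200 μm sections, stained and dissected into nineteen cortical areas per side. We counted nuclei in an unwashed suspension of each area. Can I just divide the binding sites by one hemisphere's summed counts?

Dividing straight away could overstate sites per cell by about 40%. Your denominator comes from sectioned, finely dissected tissue, which can yield only around 70-75% of the nuclei in intact cortex, even when it is unwashed and looks complete. Your binding samples never went through those steps, so the error does not cancel.

With no unsectioned side left, your preparation is a reasonable case for borrowing a factor:

Sites per cell ≈ total sites / (1.4 × summed nuclei).

State that the result is an estimate with a borrowed correction, and include the uncorrected counts. The value 1.4 has little evidence behind it, so repeat the calculation over at least 1.25-1.6, in addition to your assay uncertainty.

To firm it up, take a few more littermates. Count one fixed cortex whole and put the opposite side through your full protocol, matching the edges and white matter. Each animal's intact count divided by its regional sum gives your own factor, which should be similar between mice. Those intact counts also provide the denominator directly, provided they cover the same anatomy as the binding assay.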